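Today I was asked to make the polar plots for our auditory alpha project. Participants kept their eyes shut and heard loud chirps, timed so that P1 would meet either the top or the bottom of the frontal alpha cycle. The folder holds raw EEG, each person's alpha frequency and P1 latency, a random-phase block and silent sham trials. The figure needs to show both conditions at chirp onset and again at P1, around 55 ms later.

Normally I would filter forward and backward and take the Hilbert angle, but that lets activity after P1 influence the phase at P1. My onset plots could look perfect while the P1 plots point almost the same way. The probable cause is evoked activity smearing backward, so I must not read that picture as failed targeting.

I need windows that finish at the moment being plotted. I will Fourier transform each raw window, discard negative frequencies, double positive frequencies, and multiply by the complex response of a causal band-pass from 0.75f to 1.25f, where f is that person's alpha frequency. The inverse transform's last angle goes into the figure. The onset panel will be my evidence for targeting.

As a check, I will trace both estimates over time, watching for a zero-phase amplitude dip and sudden swing, especially where P1 was aimed at the trough. I will also add the mean random-phase response to the shams and analyze them both ways. If the zero-phase angles merge, simple addition is enough to produce the effect.

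My caption should say that causal estimates lag, so continued separation leaves true resetting an open question.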